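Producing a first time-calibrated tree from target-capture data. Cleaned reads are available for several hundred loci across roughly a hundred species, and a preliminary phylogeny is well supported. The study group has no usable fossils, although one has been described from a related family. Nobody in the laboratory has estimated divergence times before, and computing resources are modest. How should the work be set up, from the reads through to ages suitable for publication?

I would date a subset of loci on a fixed topology in MCMCTree, expanding the sampling to include the related family's fossil.

1. Add outgroups, using public data where possible, so that the fossil's node is represented.
2. Assemble with HybPiper, remove suspected paralogues, align with MAFFT and trim lightly.
3. Estimate gene trees in IQ-TREE and a species tree in ASTRAL.
4. Select 30–50 clocklike, topologically concordant loci with SortaDate, and use one to three partitions.
5. Justify the fossil's placement from its characters, using the stem unless crown membership is demonstrated. Its youngest possible age sets the minimum. Constrain the root with a broad published interval.
6. Use approximate likelihood, which makes a desktop sufficient, and independent rates. With time units of 100 million years, enter 50 Ma as 0.5.
7. Run without data to inspect the effective priors, then run two chains with data, requiring matching ages and effective sample sizes above 200.
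8. Repeat with autocorrelated rates and alternative calibrations.
9. With calibrations unchanged, re-estimate branch lengths and ages using a codon-aware alignment (MACSE) and two stricter thresholds for loci per sample, retaining taxa that define the crown and calibrated nodes. With one outside fossil, processing may shift ages substantially by changing relative branch lengths, even when the topology holds.

If the fossil cannot be placed confidently, use secondary calibrations with their full uncertainty. RelTime offers a quick cross-check, while BEAST suits smaller datasets with uncertain topology. Publish 95% credible intervals and the range across sensitivity runs, because each interval assumes one alignment, and calibration choice will probably matter more than locus number.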